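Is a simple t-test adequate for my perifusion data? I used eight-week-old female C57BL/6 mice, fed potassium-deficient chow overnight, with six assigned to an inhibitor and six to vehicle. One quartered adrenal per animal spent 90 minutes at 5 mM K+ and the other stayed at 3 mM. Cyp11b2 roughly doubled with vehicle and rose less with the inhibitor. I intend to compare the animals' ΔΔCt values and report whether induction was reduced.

Yes, that analysis fits. This assay can become uninformative when the fragments come from male mice, which appear not to induce Cyp11b2 with this stimulus, or when pooling the sexes dilutes the response. Your donors were all female and your vehicle group rose as expected, so there was a real induction available to inhibit.

For each gland, subtract the reference gene's Ct from the Cyp11b2 Ct. Then subtract the 3 mM value from the 5 mM value within each mouse. That leaves one ΔΔCt per animal and six independent observations per group. Average technical replicates beforehand, since extra wells and tissue pieces do not count as extra animals.

Plot the individual values and compare the groups with a two-sample t-test, for which Welch's version is a sensible default. Report the difference in cycles with its 95% confidence interval, and convert each group's mean to a fold change with 2^(−ΔΔCt). If the inhibitor group is less negative and the interval excludes zero, you can report that the compound blunted potassium-induced expression.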